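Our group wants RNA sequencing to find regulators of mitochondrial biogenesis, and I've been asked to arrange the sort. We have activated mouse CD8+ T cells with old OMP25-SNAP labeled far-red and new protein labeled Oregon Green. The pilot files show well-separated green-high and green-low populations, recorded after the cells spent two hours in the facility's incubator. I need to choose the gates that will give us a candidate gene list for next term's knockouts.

The gene list will only mean what the gates mean. Nearly all of these cells should start out green, and two warm hours is enough for autophagy to create a dim population. Copying the pilot could have us knocking out genes associated with turnover while believing they control biogenesis.

Before ordering libraries, I'll label a fresh batch, wash it three times cold, and record it immediately. Sister tubes will go straight to 37°C with vehicle or 20 nM bafilomycin A for 30, 60 and 120 minutes. For each subset, retention is the later median over the starting median, each corrected with time-matched tag-negative cells. If the low population appears late and bafilomycin shrinks it, the pilot gates were capturing clearance.

For biogenesis, I'll sort chilled cells directly after washing, within one division, once their signal clearly exceeds tag-negative and freshly blocked controls. The spread may be modest, and earlier turnover will still contribute, so candidates will need validation. Any fractions collected after two warm hours will be labeled as a turnover comparison.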